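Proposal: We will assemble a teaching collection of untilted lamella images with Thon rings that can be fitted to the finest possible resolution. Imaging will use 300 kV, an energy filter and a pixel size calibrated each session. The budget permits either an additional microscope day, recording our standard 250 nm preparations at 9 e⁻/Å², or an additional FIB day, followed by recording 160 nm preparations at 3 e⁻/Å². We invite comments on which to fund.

Review: A wrong pixel size would compromise any reference collection, but calibration at every session disposes of that concern. The choice turns on the fact that each image superimposes signals from the whole depth of an object. Such a sum suffers both from random scatter and from disagreement among its components. Longer acquisition shrinks only the first, so once disagreement sets the limit, further data add certainty without adding detail.

The components here are ring patterns from different defocus values within the lamella, and their disagreement is the probable reason that the outer rings vanish. The first option would thus spend a microscope day on images that fit about as far as routine ones. Worse, their high scores could teach students that a confident fit is a high-resolution fit.

I recommend the FIB day. Under these imaging conditions, maximum fitted resolution is nearly independent of dose between about 1 and 9 e⁻/Å², although the score climbs, and the fits that extend furthest tend to come from the thinnest areas. The size of the gain at 160 nm can't be promised from a correlation. The authors should estimate it by plotting fitted resolution against tomogram thickness for existing series, using the image at zero tilt to the lamella plane. They should then measure the thickness achieved at each new site, confirm that the fits have lengthened, and select images by fitted resolution, listing the score separately.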